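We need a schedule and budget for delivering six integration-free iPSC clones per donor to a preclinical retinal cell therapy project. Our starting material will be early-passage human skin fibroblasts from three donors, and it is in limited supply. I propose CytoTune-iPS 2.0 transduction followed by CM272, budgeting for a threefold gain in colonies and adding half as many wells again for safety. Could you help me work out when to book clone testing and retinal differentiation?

Change the derivation step before making any bookings, because as written it will give you no clones. CM272 added after CytoTune Sendai transduction eliminates colony formation in human fibroblasts, and your additional wells would be empty too. The threefold gain belongs to inducible lentivirus. The drug also helps with episomal plasmids, but Sendai has to keep replicating its RNA, and the interferon response induced by CM272 probably interferes with that.

I would organize the project as follows.

1. Freeze backup fibroblasts from all three donors before using any for reprogramming.

2. Exclude lentivirus. It works well with the drug, but it integrates and so fails your specification.

3. Make Sendai without CM272 the production method. Delete the drug from the batch record and the threefold multiplier from the budget.

4. If the team wants to retain CM272, replace Sendai with episomal plasmids and add the drug after transfection. Begin with 200 nM for 48 hours, which is the lentiviral condition, and adjust it for the plasmid protocol. This route is not established as yielding more than untreated Sendai, so do not budget on that assumption.

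5. Run a small pilot of the chosen method for each donor and count alkaline phosphatase-positive colonies around day 30, keeping unstained sister wells for picking.

6. Divide the number of colonies you need to pick by that donor's colonies per well to size the production run. Pick more than six, since some clones will fail quality control. Spare wells are useful at this stage because each has a real yield.

7. Allow about a month for colonies to form, followed by time for expansion and vector clearance. Schedule identity, karyotype, pluripotency and residual-vector testing once clones are growing, and place differentiation after those results.

Cost the project on drug-free Sendai, and confirm the downstream dates when the pilot colonies are in hand.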